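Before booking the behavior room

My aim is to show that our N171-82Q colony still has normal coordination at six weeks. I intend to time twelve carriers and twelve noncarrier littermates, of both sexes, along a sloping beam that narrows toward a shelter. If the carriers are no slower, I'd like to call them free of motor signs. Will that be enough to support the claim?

Above all, I must put these same mice on the rotarod. Young N171-82Q mice can cross faster than controls while already falling earlier from the rod, so being no slower doesn't establish normal coordination. Even slip counts can miss their impairment with the sexes pooled. Since labs get different results, I'll check the direction on our beam at this age, testing two-sided and scoring times and errors blind from video. I'll describe coordination as preserved only if the errors and rotarod latencies support that too.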